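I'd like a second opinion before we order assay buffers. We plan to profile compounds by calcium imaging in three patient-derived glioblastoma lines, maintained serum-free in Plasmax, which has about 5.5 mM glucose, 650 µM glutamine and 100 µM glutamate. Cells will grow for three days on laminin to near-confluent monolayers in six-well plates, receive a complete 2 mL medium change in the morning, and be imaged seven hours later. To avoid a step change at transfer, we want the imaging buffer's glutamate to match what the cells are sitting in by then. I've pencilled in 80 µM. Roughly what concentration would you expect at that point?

A value of 80 µM assumes that the cells barely alter the medium, while the familiar glioma expectation is that glutamate rises through export in exchange for cystine. That expectation rests largely on established lines grown in serum with millimolar glutamine and abundant cystine, often with weak glutamate uptake.

These cultures differ on each count. Plasmax supplies much less glutamine to make glutamate and less cystine to drive its export. Serum-free, patient-derived cells also tend to retain astrocyte-like or progenitor features, including sodium-dependent glutamate transporters and glutamine synthetase. Net consumption is therefore more plausible than net release, although labs report mixed results on whether such cultures deplete their glutamate.

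The next issue is whether seven hours is long enough. Each well contains only 200 nmol of glutamate. Assuming one to two million cells and about 0.3 mg of protein, removing nearly all of it takes roughly 1.5 nmol per minute per milligram, which is within the capacity of astrocyte-like cells. Their transporters work efficiently at tens of micromolar, so uptake would slow substantially only after most of the pool had gone.

Little is likely to offset this. The 11 µmol of glucose should sustain the sodium gradient, and spontaneous glutamine breakdown is slow and mainly yields pyroglutamate. Diffusion through two millimetres of medium and continuing export could leave a residue, and a line with few transporters could remain much higher.

The working expectation is about 10 µM, plausibly anywhere from low single digits to 30 µM, so an 80 µM buffer risks provoking calcium signals or desensitizing receptors at transfer. Confidence is moderate, and greater for the direction than the number. Order glutamate-free buffer, measure seven-hour spent medium once from each line, and supplement to match.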